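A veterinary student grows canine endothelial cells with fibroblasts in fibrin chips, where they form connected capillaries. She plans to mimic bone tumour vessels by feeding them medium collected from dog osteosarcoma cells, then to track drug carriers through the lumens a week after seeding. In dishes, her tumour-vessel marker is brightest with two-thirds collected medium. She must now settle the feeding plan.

Use roughly one-third tumour medium.

**Why not follow the brightest marker?** Fractions of half or above increase expression but warp the capillaries, so carriers may never get through.

**What should settle her dose?** She needs altered vessels that reliably pass dextran on day seven. Support for one-third is qualitative and from one colorectal line, so she should also test lower fractions.

**Should supplemental VEGF and FGF stay?** She should initially remove them after 24 hours, the schedule behind this dose, while also piloting their retention, which can yield perfusable unconditioned networks.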